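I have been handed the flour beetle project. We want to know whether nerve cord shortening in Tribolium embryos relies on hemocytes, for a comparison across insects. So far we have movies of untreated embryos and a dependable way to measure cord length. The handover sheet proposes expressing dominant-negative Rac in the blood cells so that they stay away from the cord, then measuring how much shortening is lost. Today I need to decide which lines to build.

I need the cells gone, because stalled cells can still secrete. In Drosophila, Rac-blocked hemocytes pile collagen IV into the head, the gut herniates, the cord warps, and shortening suffers more than when hemocytes are absent. Copying that design could exaggerate the beetle's dependence. I will develop an early ablation, stain whole embryos for survivors, and calculate one minus the ratio of depleted to control fractional shortening. The fly evidence is slim and may not carry over, so I will compare ablated and stalled embryos directly to see whether beetles suffer the same extra damage.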